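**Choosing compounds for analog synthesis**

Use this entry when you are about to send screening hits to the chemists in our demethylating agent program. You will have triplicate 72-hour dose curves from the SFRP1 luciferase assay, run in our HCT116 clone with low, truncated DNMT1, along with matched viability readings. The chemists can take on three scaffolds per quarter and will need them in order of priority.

1. Measure expression in our clone and parental cells after 72 hours with vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine. This reveals whether histone-directed compounds will score.
2. Do not rank by brightness. In a highly responsive clone, EZH2, EED or class I HDAC inhibition can give roughly tenfold activation or more without demethylation.
3. Bisulfite-sequence the promoter for every candidate and vehicle, since light cannot distinguish the mechanisms.
4. Rank only scaffolds that reduce methylation, so that the chemists optimize the intended activity.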